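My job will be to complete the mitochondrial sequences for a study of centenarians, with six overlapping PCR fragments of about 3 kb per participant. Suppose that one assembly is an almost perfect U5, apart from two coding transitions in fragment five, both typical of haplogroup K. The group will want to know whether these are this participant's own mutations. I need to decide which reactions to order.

My instinct is to order fragment five again and believe whatever appears twice. But what would I see if this participant really were K, and the other five fragments came from different DNA? I'd see exactly the same two transitions again. The odd fragment is usually the mistake, yet it can be the only correct one, even in an assembly this tidy.

The conflicts are worth weighing. Two ordinary coding transitions at 2 points each make 4 against U5. If the total against K is larger, the score is 4. That falls short of the 6 that strongly indicates a mosaic, but a misleading majority can score this low.

I'll inspect the raw overlaps for disagreement at lineage markers, though there may be none to compare. Then I'll order all of fragment five from stock, overlaps included, plus a blank and a segment elsewhere that separates U5 from K. That last reaction matters most. If it contradicts the U5 reads, I'll resequence the whole genome before telling the group anything about private mutations.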